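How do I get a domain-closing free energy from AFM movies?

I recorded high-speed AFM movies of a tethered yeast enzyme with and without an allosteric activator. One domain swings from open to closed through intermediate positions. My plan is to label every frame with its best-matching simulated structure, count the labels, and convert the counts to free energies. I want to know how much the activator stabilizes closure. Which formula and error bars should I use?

Use ΔG = −RT ln(N_closed/N_open), subtract the control value from the activator value, and bootstrap over molecules. But fix the labeling first, because bootstrapping cannot reveal biased counts.

Your enzyme moves between scan lines. Static matching chases the frayed edges this produces and can select wrong states even with the correct tip and tightly bounded tilt. Mislabeled frames can inflate rare states and shrink apparent energy differences.

To get better counts, seed molecular dynamics along the closing transition and keep thousands of snapshots. Group them, targeting RMSD below 2 Å inside states and above 3 Å across states. Produce clean images at your pixel size with varied position, plausible orientation, tip radius (1–3 nm), and half-angle (5–30°).

Most importantly, rescan each virtually, displacing the molecule from its initial pose by an independent Gaussian draw on every line. Begin with lateral, tilt, and in-plane standard deviations of 0.9 nm, 2.5°, and 5°, with respective caps of 1.2 nm, 5°, and 10°. Include 0–0.3 nm of white noise. Widen the jitter to cover both conditions generously, since a difference in wobble could otherwise resemble an activator effect.

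Spend a few GPU-days training a vision transformer to classify and denoise at least a million min–max-scaled images. Its loss is classification cross-entropy plus 100 × mean squared error against the clean versions. Evaluate it on distorted images from unused trajectories, and pool states it cannot separate.

Now zero the backgrounds, center, crop, classify, and count your frames. Recover orientation afterward by fitting each assigned state's central structure alone to the denoised image. Confirm that tilts are reasonable, shapes survive denoising, and attention rests on the swinging domain.

Simulated accuracy is probably optimistic, experimental validation is limited, and transitions within a frame are not modeled. Check your populations against an independent measurement, such as single-molecule FRET, before trusting the energies.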